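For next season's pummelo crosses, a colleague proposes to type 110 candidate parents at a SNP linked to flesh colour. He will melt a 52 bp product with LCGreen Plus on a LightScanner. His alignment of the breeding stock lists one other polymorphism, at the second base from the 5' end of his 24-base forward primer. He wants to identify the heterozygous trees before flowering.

The polymorphism at base two is inside the primer site. Although 5' mismatches are usually dismissed, pummelo trees heterozygous at both such a site and the target can give distorted, hard-to-call curves. He should reposition the primer or choose another linked marker, then screen two dozen diverse trees and replace any assay with a repeatable second heterozygote shape.

Is that sure to work? No. Replacement is practical, but it has not been shown to lower error rates, so every curve group still needs confirming by sequencing.

If this assay is indispensable and gives an extra shape, trimming is an unproven first repair. Using outside primers, sequence about 500 bp around the SNP in the odd tree, a normal heterozygote and both homozygotes. If the double heterozygote is confirmed, remove the primer's first two bases. Run all four in triplicate with each primer version separately. Heterozygotes that coincide only after trimming, while staying distinct from both homozygotes, point to the mismatch. In that case he should validate the shorter primer on his panel. Otherwise, he should genotype by sequencing.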